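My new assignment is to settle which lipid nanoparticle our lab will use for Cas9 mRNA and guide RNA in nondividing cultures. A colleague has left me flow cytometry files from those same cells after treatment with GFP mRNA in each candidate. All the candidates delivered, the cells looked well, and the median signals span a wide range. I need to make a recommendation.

The natural first move is to sort by fluorescence and keep the top entry. But delivering one short transcript differs from getting long Cas9 mRNA and a guide working together, and a severalfold brighter particle might edit only half as well. How often is unknown, so my dim candidates stay in. I will load each with the real cargo, treat triplicate wells at two matched doses, and sequence about two weeks later. My recommendation will rest on mean indel fraction and viability, confirmed with fresh particles and cells.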